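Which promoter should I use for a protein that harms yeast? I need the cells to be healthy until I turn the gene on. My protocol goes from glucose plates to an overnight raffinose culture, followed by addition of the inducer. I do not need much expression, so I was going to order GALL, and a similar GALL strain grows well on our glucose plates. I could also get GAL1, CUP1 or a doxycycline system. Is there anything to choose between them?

Start with full-length GAL1 in single copy. GALL is about 50 times weaker after induction, but it has more basal activity in raffinose, which is where your cells will spend the night.

Healthy growth on glucose cannot reveal this, because Mig1 supplies extra repression there. In raffinose, silence depends on Gal80 inhibiting Gal4, and full inhibition requires two adjacent Gal4 sites. GALL keeps only one of that pair, which is the probable cause of its leak. Switching inducers is no guarantee either, as CUP1 and doxycycline systems can be leakier still.

Rankings can shift with strain and construct, so here is how to check yours.

1. Fuse each candidate to the same fluorescent protein, without a degron, and verify single-copy integration. An unstable reporter can make a leaky promoter look silent.
2. Measure steady-state fluorescence in every medium used before induction, above all your raffinose medium. Also measure fully induced GAL1.
3. From each reading, subtract the signal of reporter-free cells grown in the same medium.
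4. Calculate leak as corrected uninduced signal divided by corrected, fully induced GAL1 signal. The shared denominator lets you compare how much unwanted protein each promoter makes.
5. Use a destabilized reporter to follow induction and shutoff in individual cells. Pick the tightest candidate that is fast, strong and uniform enough.
6. Build the real strain and maintain it on glucose. Measure the fraction of cells already affected after raffinose growth, and again in an uninduced control at your last time point. Undetectable fluorescence does not rule out rare, irreversible damage.

If too many cells are affected, reduce the time in raffinose or add a second control over the protein's activity. If GAL1 makes too much after induction, try a briefer pulse or a destabilized protein. Save GALL for experiments that need low output and use glucose to keep the gene off.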